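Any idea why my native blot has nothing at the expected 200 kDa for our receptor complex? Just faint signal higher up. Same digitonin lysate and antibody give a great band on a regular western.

That faint higher signal may well be your complex. Bound digitonin and lipid, plus Coomassie in blue native gels, make membrane proteins run well above soluble markers, so 200 kDa can appear at 300 to 400 kDa or more.

The weakness most likely reflects an epitope that is buried in the folded complex. Soak the gel in transfer buffer with 0.1% SDS for 15 minutes and wet-transfer to PVDF overnight in the cold, which also helps large complexes leave the gel. Rinse off any Coomassie with methanol before blocking. If it stays faint, treat the membrane with 2% SDS and 100 mM mercaptoethanol for 20 minutes at 50 °C, then wash well and probe. Stain the gel afterward to check for poor transfer.

If the signal is a smear or sits near the well, suspect aggregation or incomplete solubilization. Compare 0.5, 1 and 2% digitonin, keep salt around 50 mM, and spin at 20,000 g or more for 30 minutes before loading.

The quickest way to distinguish these is to soak a native lane in SDS sample buffer and run it on a second, denaturing gel, where you know the antibody works. A strong, compact spot means detection was the problem, while a streak from the top means aggregation. To confirm the band's identity, probe for a partner subunit or run a knockout lysate. The shift varies between proteins and preps, so if you have purified complex, check where it runs when spiked into that lysate, with the same detergent and lipid around it.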